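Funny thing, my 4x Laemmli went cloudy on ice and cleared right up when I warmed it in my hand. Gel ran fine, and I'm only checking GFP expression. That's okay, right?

Yes, that's fine. SDS comes out of solution in the cold and redissolves unharmed on warming. Just make sure it's clear and mixed before pipetting. You can keep it at room temperature, adding DTT or mercaptoethanol fresh to the portion you need.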